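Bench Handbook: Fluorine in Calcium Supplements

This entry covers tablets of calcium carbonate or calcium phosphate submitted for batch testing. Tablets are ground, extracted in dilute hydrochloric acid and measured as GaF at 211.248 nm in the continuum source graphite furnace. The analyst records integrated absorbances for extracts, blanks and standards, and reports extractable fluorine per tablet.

The absorbance arises when gallium binds fluorine in the hot vapor, which happens efficiently at 1200–1300 °C with excess gallium and modifiers.

1. Scan standards and extracts across 1000–1600 °C to locate the signal maximum.
2. Vaporize slightly above it, normally at 1300 °C, where calcium interferes little.
3. Do not add heat to release more fluoride. At 1600 °C, expect calcium to cut recovery by roughly 20%, probably through CaF, and phosphate to inflate readings further.
4. Test recovery with and without both interferents at tablet levels, because these estimates have little supporting data.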